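Room air holds about 0.04% carbon dioxide, and body tissue about 5%. An antifungal that blocks unsaturated fat production can seem useless against the yeast Cryptococcus in the first atmosphere yet inhibit it in the second, possibly because the gas alters its membrane. A vulnerability can stay invisible when a test leaves out the pressure that makes it matter.

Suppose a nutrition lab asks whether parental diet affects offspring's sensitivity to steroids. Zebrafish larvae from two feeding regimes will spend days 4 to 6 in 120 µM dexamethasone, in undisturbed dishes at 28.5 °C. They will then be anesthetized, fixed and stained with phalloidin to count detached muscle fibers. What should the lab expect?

The quiet dish resembles room air, and the missing pressure is exertion. Larvae swim little, probably too little to rip fibers that the drug has weakened. Expect counts near zero in both groups, inviting the conclusion that diet is irrelevant whether or not it is.

Such larvae can look undamaged even while atrophy genes are switched on. Unlike the yeast, they need the added stress only at the end. Let them swim awake at 39 °C for one hour just before anesthesia and fixation, alongside heated vehicle controls and unheated siblings. Because heat also stresses proteins directly, report any dietary difference as susceptibility to detachment under heat challenge.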